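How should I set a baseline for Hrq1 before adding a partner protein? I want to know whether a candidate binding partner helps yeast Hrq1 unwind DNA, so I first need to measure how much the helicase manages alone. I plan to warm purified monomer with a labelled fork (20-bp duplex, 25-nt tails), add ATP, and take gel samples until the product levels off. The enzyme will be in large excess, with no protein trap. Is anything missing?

Your enzyme meets DNA before ATP. On this fork, Hrq1 then unwinds only about half as much as it does in the reverse order, so your baseline would understate what it can do unaided.

Warm Hrq1 with ATP and MgCl2 for 5 min at 37 °C, then start with fork. Final concentrations are 100 nM enzyme, 2 mM ATP, 10 mM MgCl2 and 2 nM fork. Run your original order alongside, matching batch, concentrations and warming. If ATP first plateaus higher, make it your stated order both with and without the partner.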